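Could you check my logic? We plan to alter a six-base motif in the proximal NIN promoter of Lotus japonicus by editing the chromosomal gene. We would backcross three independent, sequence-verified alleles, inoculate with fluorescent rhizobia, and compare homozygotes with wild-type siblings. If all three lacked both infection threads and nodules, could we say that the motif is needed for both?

One small mutation stopping two processes does resemble a known artefact. A rescue construct that scarcely suffices can inflate a motif's importance. In NIN transgenes carrying only 1 kb of the distant cytokinin-element region, mutating the Cyclops-binding element eliminates nodules, which a 5-kb region preserves.

For that to mislead you, however, some of the enhancer's native context must have been left out. Your plants will retain the enhancer, all its flanks and its natural distance from the promoter. There is no longer fragment to try.

Proceed as planned. If the independent alleles agree and their siblings are normal, you can conclude that both processes require the motif under your growth conditions.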